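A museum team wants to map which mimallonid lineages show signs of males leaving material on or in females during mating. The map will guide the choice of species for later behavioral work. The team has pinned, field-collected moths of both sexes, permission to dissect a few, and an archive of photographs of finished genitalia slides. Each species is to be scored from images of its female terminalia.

The right procedure follows from the history of what appears in an image. Some males bear easily shed genital setae, and similar setae can lie loose in pouches flanking the female's papillae anales. Being unattached, they can leave when the preparator extends, brushes or flushes the segments. For each pouch, therefore:

**Final contents = starting contents − loss during extension − loss during cleaning.**

The map needs the starting contents, but a slide shows the final ones. Extension alone can remove most of the load, so a nearly bare pouch could have begun either bare or full. Scoring finished slides can thus understate transfer. Evidence for the loss is too sparse to supply a frequency or correction factor, which leads to these steps.

1. Identifying contents requires a reference, so first photograph loose setae from the male's valve bases, pockets and any fluid. Use separate dishes and tools for each sex, since contamination would mimic transfer.
2. **Starting contents can be seen in place only before disturbance.** Move the macerated female gently into water and make dorsal and ventral stacks while she is retracted, lifting only obscuring scales. Record each pouch's position, fullness and anatomical side.
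3. Lost material can be identified only if caught. Extend slowly with rearward brush strokes, saving each side's contents in its own labeled vial.
4. Loss appears as a difference, so repeat the views and compare. These also expose the pouch walls and their relation to the apophyses posteriores.
5. Cleaning removes more, so it comes last, followed by light staining and final photographs. Spare attached sacs, store the preparation and contents in glycerol, and publish both states if changed.
6. The setae might be hers, so seek sockets and compare length, thickness and shape against both sexes.

Map matching, unattached setae as apparent transfer, and record pouch anatomy separately. Score empty archival slides as unknown. Even an undisturbed empty pouch does not demonstrate virginity, and a match establishes neither function, number of matings nor conspecificity.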